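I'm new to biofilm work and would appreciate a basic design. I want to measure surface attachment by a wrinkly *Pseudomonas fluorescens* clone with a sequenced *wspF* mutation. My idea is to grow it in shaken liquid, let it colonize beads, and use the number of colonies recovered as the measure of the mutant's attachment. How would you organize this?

Build the design around two platings, one before the assay and one after, with colonies sorted by appearance. Starting from a sequenced clone doesn't ensure a pure culture: about a third of the colonies from this kind of assay can be smooth. The basis is limited to what was seen at the bench with one clone, whose purity going in wasn't established, but it makes an undivided count unsafe to call mutant attachment.

Prepare three overnights at 28°C and 150 rpm, using 2 mL Queen's B medium and two 7 mm polystyrene beads per tube. After sonicating for 10 seconds at 30% amplitude, plate a dilution series to see what you are putting in. Subculture 1:100 with two fresh beads and incubate the same way for 24 hours. To see what comes out, vortex one bead for 2 minutes in phosphate-buffered saline and plate dilutions on half-strength T-soy agar.

Record four numbers per replicate: wrinkly and total colony-forming units in the inoculum, and wrinkly and total colony-forming units from the bead.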